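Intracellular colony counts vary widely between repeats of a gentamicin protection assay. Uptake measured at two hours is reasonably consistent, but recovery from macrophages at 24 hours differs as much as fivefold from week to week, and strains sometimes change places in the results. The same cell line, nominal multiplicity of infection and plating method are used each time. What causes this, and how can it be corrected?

The likeliest cause is weekly variation in macrophage condition and survival. Dying cells detach or admit gentamicin, so a strain that grows well or is more toxic can appear to survive poorly, which also reshuffles the ranking. Consistent uptake points to events after entry.

These are the things I would fix, in order of priority:

- Standardise the macrophages. Use a narrow passage range, one serum lot and fixed seeding and differentiation schedules, avoid overgrown stock cultures, and test for mycoplasma. If many cells die by 24 hours, lower the MOI to 10 or below.
- Control gentamicin exposure. Too much gradually reaches intracellular bacteria, while too little allows extracellular growth. For susceptible strains, 50 to 100 µg/ml for one hour followed by 10 to 20 µg/ml is usual. Check each strain's MIC and plate the final medium, washing the pellet first to remove the drug.
- Prepare the bacteria identically. Growth phase can alter survival without changing uptake, so start from fresh streaks, fix the culture time and aeration, and plate every inoculum to get the real MOI.
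- Tighten the harvest. Wash gently, lyse in 0.1% Triton X-100 for five to ten minutes, mix well to break up clumps, and dilute and plate promptly.

To find the culprit, run two strains that swap places on two independently maintained batches of cells, using two separate bacterial cultures of each, all on one day. Take colony counts at 2, 6 and 24 hours, with nuclear counts and LDH from parallel wells. Variation that follows the cell batch implicates the macrophages, variation that follows the culture implicates the inoculum, and scatter between replicate wells suggests handling.

From then on, put all strains and a reference strain in every run, avoiding edge wells. Analyse the log ratio of 24 hour to 2 hour counts across at least three or four runs, with day as a blocking factor. Strains that still trade places may simply not differ enough to rank.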